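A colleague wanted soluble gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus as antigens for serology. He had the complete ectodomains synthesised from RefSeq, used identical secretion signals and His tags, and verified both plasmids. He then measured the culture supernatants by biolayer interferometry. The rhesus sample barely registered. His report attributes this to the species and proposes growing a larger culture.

Rebuild the rhesus gH from the independently resequenced genome before scaling up. The RefSeq version carries a probable assembly error near residue 614, within the ectodomain. It leaves the reading frame intact but removes a cysteine, introduces a proline and severely depresses expression. His plasmid checks could not detect an error already in the design, and close homology offers no assurance about a few critical residues.

He should trace the record's origin so that he does not mistake its parent submission for confirmation. Next, he should align the reference and resequenced proteins with several homologues, review each difference and examine the native DNA around the disputed patch.

After replacing only that patch, he should express both rhesus versions beside the Epstein-Barr construct, all with gL, and assay dilutions of matched cultures within the instrument's calibrated range. The benefit for a soluble construct needs measuring, and equal yields are not guaranteed. Restored secretion would identify the segment as the cause. Continued low yield would justify examining transfection, gL, solubility and true species differences.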